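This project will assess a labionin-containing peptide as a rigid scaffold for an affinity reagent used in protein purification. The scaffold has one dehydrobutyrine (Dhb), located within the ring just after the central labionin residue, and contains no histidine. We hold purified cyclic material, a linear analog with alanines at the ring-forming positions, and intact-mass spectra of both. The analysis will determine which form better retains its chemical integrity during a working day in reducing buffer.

The cyclic form will be treated as potentially the more vulnerable. Steric reasoning predicts protection by labionin's quaternary carbon, but ring formation can activate the adjacent Dhb toward thiols, probably by bending it toward the product's geometry. Assuming protection could underestimate modification more than tenfold.

We will first confirm dehydration of the analog and verify labionin by hydrolysis, derivatization and LC-MS. Both peptides, at 10 µM, will then receive 10 mM β-mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C. Harsher, accelerated testing will be avoided because it could conceal their difference.

At one and five hours, we will quantify the +78.01 Da species as f = adduct/(adduct + unreacted), assuming similar ionization, and check that k = −ln(1 − f)/t is consistent.

Planning will allow for losing around three quarters of the cyclic form, with little linear loss. Such labeling will not be scored as defective cyclization. Because support for this expectation is limited to one scaffold, buffer recommendations will follow our measured rates.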